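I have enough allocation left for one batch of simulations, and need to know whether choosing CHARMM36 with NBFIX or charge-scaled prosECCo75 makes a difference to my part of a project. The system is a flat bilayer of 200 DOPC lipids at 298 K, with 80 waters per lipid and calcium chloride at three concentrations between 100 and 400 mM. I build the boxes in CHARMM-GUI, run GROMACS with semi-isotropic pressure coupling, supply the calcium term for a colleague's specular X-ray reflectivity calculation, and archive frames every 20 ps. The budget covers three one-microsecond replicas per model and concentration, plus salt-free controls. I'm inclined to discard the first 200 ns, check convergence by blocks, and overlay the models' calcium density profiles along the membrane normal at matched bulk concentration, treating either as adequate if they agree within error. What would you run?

Your comparison suits what your colleague needs. Specular reflectivity depends on laterally averaged electron density along the normal, so the models could disagree about coordination, lipid bridging or residence times and still supply the same calcium term. Those differences matter to your part only if they alter the profile, which you are already examining.

Charge scaling changes the nominal ionic charge as well as the binding, so an electron count derived from partial charges would give calcium 18.5 electrons instead of 18. That small bookkeeping difference does not enter an overlay of number densities. The water is also a finite ion reservoir: 16,000 molecules at 100 mM hold only about 29 calcium ions, so adsorption could noticeably deplete it. Matching the measured bulk concentration deals with that, and three concentrations give you room to interpolate. The water layer should be roughly 7 nm thick, against a screening length below 0.6 nm or so, which should leave a usable central plateau.

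Semi-isotropic coupling lets area and thickness respond to each model, which may move the calcium peaks. That would be a real difference in what you deliver, and your salt-free controls will help show where it comes from. Undulations should blur a patch of 200 lipids only modestly and similarly in both cases. Slow calcium exchange is the risk I am least sure about, but both NBFIX and charge scaling weaken the excessive binding that causes it, and your blocks and independent replicas should expose any remaining drift.

I would run the batch as you describe it, discarding 200 ns and comparing bilayer-centred profiles at matched bulk concentration, with uncertainty taken across replicas. If they agree within error, use either and tell your colleague that the choice makes no difference to the calcium term at that precision. If they differ, hand over both.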